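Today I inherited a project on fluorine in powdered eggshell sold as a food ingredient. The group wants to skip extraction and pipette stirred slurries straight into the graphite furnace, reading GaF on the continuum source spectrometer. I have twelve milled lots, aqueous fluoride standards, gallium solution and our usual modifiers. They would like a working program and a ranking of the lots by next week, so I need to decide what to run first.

My instinct is to blast the particles to free their fluorine. But eggshell is mostly calcium carbonate, and once calcium atomizes it probably competes with gallium by making CaF. In solutions, calcium that is tolerated at 1300 °C can take away about a fifth of the response at 1600 °C. Phosphate's overlapping spectrum strengthens with heat too. My aqueous standards would reveal neither problem.

So my first job is to find the mildest vaporization that makes GaF efficiently. Keeping pyrolysis near 500 °C, with modifiers and excess gallium, I will run a standard and a slurry across 1000–1600 °C and pick a point just after the signal peaks. I expect about 1300 °C, although that guidance comes from solutions and needs retesting for slurries with this much calcium.

I will compare recoveries with and without calcium and phosphate, dilute toward 0.1 mg/L, and calibrate by adding 0.1 mg/L fluoride at equal dilution. That cannot correct overlap, so I must also inspect the background. Nor does a dissolved spike prove that particles release their fluorine, so I want a similar certified material in the run before I rank anything.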